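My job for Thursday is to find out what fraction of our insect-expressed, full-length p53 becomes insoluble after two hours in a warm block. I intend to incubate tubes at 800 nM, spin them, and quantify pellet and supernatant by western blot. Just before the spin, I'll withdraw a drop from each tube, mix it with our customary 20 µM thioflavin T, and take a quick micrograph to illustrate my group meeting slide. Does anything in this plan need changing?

The 20 µM makes me pause, so I'll trace where the dye goes. When dilute p53 of this kind aggregates with 10 or 20 µM ThT in the reaction, less aggregation is detected. If I were counting particles live, I would use 1 µM. The high dose may impede assembly, or it may make aggregates harder to see.

Here, though, the dye only meets a withdrawn drop after the incubation is over. It cannot have influenced what formed in the tubes. It could still hide some particles in the micrograph, but my number comes from a blot of material that never meets ThT. Neither explanation gives the dye a way to change that number, so the ordinary procedure is right.

1. I'll prepare replicate tubes at 800 nM and save some starting material as the input. I'll also spin one tube immediately to see what was insoluble before warming.
2. I'll incubate the others for two hours, mix gently, and remove the same small volume from each.
3. I'll stain those drops at 20 µM and photograph them straight away beside a dye-only blank. The pictures will serve as illustrations, and the stained drops will go in the waste.
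4. I'll centrifuge the remaining reactions identically, lift off the supernatants, and dissolve the pellets in sample buffer.
5. I'll load equivalent proportions of input, pellet and supernatant, keeping the bands within the blot's linear range.
6. I'll divide the pellet signal by the sum of the pellet and supernatant signals, and compare that sum with the input to check recovery.

A comparison of dye doses would add nothing to this measurement of the insoluble fraction. I'm booking the centrifuge and running the plan as written.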